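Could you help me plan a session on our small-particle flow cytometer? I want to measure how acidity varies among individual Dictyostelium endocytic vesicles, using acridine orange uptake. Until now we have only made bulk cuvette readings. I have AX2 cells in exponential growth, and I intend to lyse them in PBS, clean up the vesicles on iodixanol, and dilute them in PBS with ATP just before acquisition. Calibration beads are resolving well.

Replace the PBS and drop the iodixanol. Above roughly 25 mM monovalent ions, these vesicles can aggregate and alkalinize, probably by trading protons for cations while the cold pump is idle. PBS has about six times that much sodium. Your cytometer would count clumps as single vesicles and report leaked ones as naturally less acidic. A long purification also drains acidity, and last-minute ATP may not repair the loss.

**Make one buffer for everything.** Per litre, dissolve 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O. Titrate to pH 7.3 with Tris to avoid extra sodium or potassium. Add 0.154 g dithiothreitol on the day.

**Prepare a reference.** Give a parallel culture 2 mg/ml FITC-dextran for two hours, wash it, and process it alongside your sample.

**Isolate quickly.** Chill the cells in five volumes of buffer on ice for five minutes. Break them with two passes through a 5 µm polycarbonate filter. Working at 4 °C, discard the pellets from five minutes at 1,000×g and ten minutes each at 2,000×g and 4,000×g. Keep the pellet from ten minutes at 20,000×g, and take it up in buffer containing 1 mM ATP and 10 mg/ml bovine serum albumin.

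**Verify, then acquire.** In a cuvette, compare the reference's 494/450 nm excitation ratio, at 518 nm emission, with pH standards. Expect a pH a little above 6. Stain and run your sample promptly, diluting only in full-strength sucrose buffer. Acridine orange needs its own pilot, so include a tube with 2 µM nigericin to define the collapsed signal.

Not every laboratory sees this salt sensitivity. Try a short salt series at matched osmolarity, measuring pH and looking for aggregates under a microscope, before booking the main session.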